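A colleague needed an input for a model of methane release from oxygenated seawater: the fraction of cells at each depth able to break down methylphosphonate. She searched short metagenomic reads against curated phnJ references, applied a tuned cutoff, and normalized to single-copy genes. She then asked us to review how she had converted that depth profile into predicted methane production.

Check the profile before converting it. Even with careful cutoffs, phnJ can appear roughly ten times as abundant as an obligate partner and trend the opposite way, probably because short fragments of other proteins match it. The model could therefore put production at the wrong depth.

Count phnI and phnM too. Divide each gene's hits by its length and mean copies per carrier, then by the mean hits per length of the single-copy genes. Use the profile only if all three agree in abundance, best-hit taxonomy and depth trend. Otherwise, model each, provisionally favoring the lower, taxonomically plausible estimates.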